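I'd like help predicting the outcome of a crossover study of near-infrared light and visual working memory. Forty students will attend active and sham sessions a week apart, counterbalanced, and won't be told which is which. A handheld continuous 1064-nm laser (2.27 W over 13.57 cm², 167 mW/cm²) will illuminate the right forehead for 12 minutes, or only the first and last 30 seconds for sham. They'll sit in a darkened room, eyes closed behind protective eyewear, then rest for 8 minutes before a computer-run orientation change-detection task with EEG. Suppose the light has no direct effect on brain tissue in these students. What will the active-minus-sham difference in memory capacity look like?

With a direct brain effect excluded, any difference has to come from how the sessions feel, so I'd look at your sham. Brief stimulation at the start and end is a design familiar from electrical stimulation, where scalp tingling fades and a short exposure can mimic a long one. It relies on the sensation not accumulating. Illuminated skin only partly meets that condition, because heat builds over minutes. Your active session delivers about 120 J/cm² against 10 J/cm² for sham, and might warm the forehead by roughly a degree to a few degrees. The beam is invisible and the eyewear removes visual cues, but some students could notice mild warmth.

To change your result, though, they would have to notice it, compare it with a session a week apart, read it as the real treatment and then remember more items. Gradual warming is easy to miss, and the eight-minute rest lets most of it fade. The task is computer-run, so the operator has little influence on it. Most importantly, change-detection capacity is a stable measure that responds little to expectation or extra effort in students who are already trying. I'd roughly put any such bias at a few hundredths of an item. Practice gains may be larger, but your counterbalancing cancels them.

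I expect an active-minus-sham difference close to zero, probably within roughly 0.1 to 0.2 items either way from sampling noise, with individuals scattered on both sides and no reliable benefit. Asking about warmth and treatment guesses after the second session would document how well the masking held.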